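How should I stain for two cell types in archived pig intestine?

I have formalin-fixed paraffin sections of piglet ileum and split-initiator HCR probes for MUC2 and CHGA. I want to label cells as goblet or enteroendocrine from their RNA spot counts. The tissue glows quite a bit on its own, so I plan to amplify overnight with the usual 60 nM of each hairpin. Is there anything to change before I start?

Keep the overnight incubation, but try 6 nM of each hairpin, which is 1 µL of each 3 µM stock in 500 µL total. Overnight at 60 nM, hairpins can generate signal without any target, making negative cells look positive. A shorter incubation would also dim the real spots you need to see above that glow. The benefit rests on one laboratory's experience, so compare 6, 20 and 60 nM on adjacent sections, each with a no-probe control. Use the lowest concentration that still detects recognizable goblet and enteroendocrine cells.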